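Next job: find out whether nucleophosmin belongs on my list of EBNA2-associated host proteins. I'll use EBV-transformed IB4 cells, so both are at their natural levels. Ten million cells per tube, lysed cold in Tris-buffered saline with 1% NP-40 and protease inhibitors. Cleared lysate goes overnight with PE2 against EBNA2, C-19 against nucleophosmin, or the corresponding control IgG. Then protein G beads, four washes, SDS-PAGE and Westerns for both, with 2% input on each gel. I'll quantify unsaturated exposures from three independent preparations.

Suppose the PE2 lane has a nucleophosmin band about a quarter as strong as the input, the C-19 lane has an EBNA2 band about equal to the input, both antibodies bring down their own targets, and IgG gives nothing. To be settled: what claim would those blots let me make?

Follow an EBNA2 molecule through your protocol. It starts in the nucleus at its natural concentration, is released into cold detergent, and spends the night among proteins and nucleic acids from every compartment before four washes. Weak contacts will tend to be lost, and new ones have time to form.

One possibility is that it shares an RNA with nucleophosmin, which binds RNA well. You haven't added nuclease, and control IgG wouldn't reveal such a bridge. It could account for some or even much of the signal, so it would matter if you claimed direct binding. But proteins held in one complex by RNA or a third protein are still associated, which is what your list records. RNase or benzonase treatment would tell you more about the kind of association.

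It could also meet nucleophosmin for the first time after lysis, since that protein is abundant and partly released from nucleoli. Overturning the result would require essentially all the complex to form in the tube. That can't be excluded by any ordinary co-immunoprecipitation, but both proteins already occupy the nucleoplasm, neither is overexpressed, and lysis dilutes them greatly. I see no particular reason to favour it here.

Assuming you load each whole eluate, the bands represent about 0.5% of the input nucleophosmin recovered with EBNA2, and about 2% of the input EBNA2 recovered with nucleophosmin. That asymmetry is sensible when one partner is much more abundant. These are recoveries after incomplete capture and washing, so they don't measure the fractions bound in living cells.

With that result in three preparations, put nucleophosmin on the list. You can say that endogenous EBNA2 and nucleophosmin specifically and reciprocally co-immunoprecipitate from IB4 lysates, supporting their presence in a common complex. Direct contact and functional importance remain separate questions.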